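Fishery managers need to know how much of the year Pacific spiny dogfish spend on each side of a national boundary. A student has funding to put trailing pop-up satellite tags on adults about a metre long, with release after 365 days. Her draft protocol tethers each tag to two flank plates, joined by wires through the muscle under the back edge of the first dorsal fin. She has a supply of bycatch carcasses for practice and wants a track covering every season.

Question 1. Is her draft likely to deliver all four seasons?

It may well deliver only two. In the closely related spurdog, wires placed in that thin muscle slowly work their way out, presumably because the tag keeps pulling on them. The entire mount can be lost at around six to seven months. Staying well behind the fin spine seems prudent, but it leaves the wires with nothing firm to bear against. She should shift the plates forward so that the front wire crosses the cartilage at the spine's base.

Question 2. How should she fit the mount?

First, she dissects a carcass of matching size to find the cartilage and confirm clearance above the vertebral column, because there is no established insertion depth.

Second, she prepares two plastic plates of about 45 × 10 × 2 mm, silicone pads 3 mm thick, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon.

Third, she places a padded plate on each flank below the first dorsal fin, with the front holes over the spine's base.

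Fourth, she pushes a hollow needle across the body through the cartilage just where the spine begins, missing the hard spine and the vertebrae. It should resist more than muscle does. This is the step that matters most.

Fifth, she passes a second needle parallel to it, one hole spacing back, through the muscle beneath the fin, then draws both wires through and secures the plates.

Finally, she sizes the harness loop so that the tag trails clear of the fin without excess line to snag.

Question 3. How will she know whether it worked?

Support is thin even in spurdog, and her species is untested. She should assign a cause to every early ending, retrieve tags where possible and examine the wires on recaptured fish. A tag that floats up early still carrying its plates and harness suggests that the wires pulled through.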